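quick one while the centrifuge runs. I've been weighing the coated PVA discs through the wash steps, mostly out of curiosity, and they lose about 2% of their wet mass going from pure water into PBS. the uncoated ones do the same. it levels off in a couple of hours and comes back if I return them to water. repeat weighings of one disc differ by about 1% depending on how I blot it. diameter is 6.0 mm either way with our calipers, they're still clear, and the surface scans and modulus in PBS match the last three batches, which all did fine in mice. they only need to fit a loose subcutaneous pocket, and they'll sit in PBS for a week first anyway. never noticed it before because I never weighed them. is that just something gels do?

Yes, gels do that, and yours sound fine. The salts in PBS make water a slightly poorer solvent for PVA, so the network gives up a little water and takes it back when the salt is removed. Your uncoated discs do the same, which points to the PVA itself.

A 2% mass loss means only about 0.7% in diameter, or 0.04 mm on a 6 mm disc, which is easy to miss with calipers on a soft gel. It's also only twice your blotting scatter. They'll have settled long before the week in PBS is up, so carry on as planned. If you ever report wet mass or water content, just use the PBS values.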